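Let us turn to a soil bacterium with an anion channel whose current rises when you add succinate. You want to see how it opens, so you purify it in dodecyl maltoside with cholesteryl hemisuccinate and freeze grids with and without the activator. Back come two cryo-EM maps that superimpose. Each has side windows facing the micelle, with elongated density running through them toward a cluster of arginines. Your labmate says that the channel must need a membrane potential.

Before you build that experiment, say the additive's name slowly: hemisuccinate. CHS carries your ligand on a greasy anchor. Its sterol can sit in a window while its succinate takes those arginines, apparently holding the channel in a lipid-plugged state. Flooding the sample with free succinate may fail, because CHS concentrates in the micelle. You may have imaged the same inhibited complex twice.

So make the protein again, leaving CHS out from solubilization onward and changing nothing else. Freeze it with and without succinate, or you cannot tell the effect of adding ligand from that of removing CHS.

Then classify every dataset equally hard on the pore and windows, without symmetry, which would smear lopsided lipids. Watch pore contents and side chains, since the backbone may move only about an ångström. Calculate radii with and without the modeled lipids to see what actually blocks the path.

This idea rests on a single channel, so your comparison is a real test. If removing CHS changes nothing, your labmate's voltage experiment comes next.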